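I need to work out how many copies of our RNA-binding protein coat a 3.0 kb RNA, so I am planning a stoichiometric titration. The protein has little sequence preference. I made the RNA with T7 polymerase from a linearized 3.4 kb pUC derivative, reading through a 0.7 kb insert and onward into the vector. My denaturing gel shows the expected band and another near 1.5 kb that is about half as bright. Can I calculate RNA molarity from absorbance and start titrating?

Most people would repeat the digest or switch to a PCR template, then dismiss any remaining faint band. That is unlikely to work here. Your transcript probably crosses the pUC replication origin, where around half of T7 polymerases can stop despite the absence of an annotated terminator. Any copy of that sequence retains the problem.

The faint band also matters more than it appears to. Stain reports mass, so divide each intensity by length to obtain S for the short RNA and F for the full-length RNA. Your values give S = 0.5/1.5 and F = 1/3.0, making the stopped fraction S/(S + F) one half. Absorbance cannot give you the molarity of the 3.0 kb species in that mixture.

1. Trace the map from the transcription start in the direction of synthesis. If position 1.5 kb lies inside the origin, that is your leading suspect.
2. Take the distance to the origin's near edge as your length limit, whatever a terminator search says.
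3. If an RNA that short would serve, cut before the origin. Otherwise, clone in enough DNA to fit all 3.0 kb ahead of it, or amplify an origin-free region using a promoter-bearing forward primer.
4. Check that the finished template contains exactly one T7 promoter.
5. Transcribe a little, treat it with DNase and run a denaturing gel to catch stops in the new sequence.
6. Quantify the purified, single-length RNA and titrate at a binding-site concentration well above the dissociation constant. The active protein-to-RNA ratio at the breakpoint gives the stoichiometry.

The precise stop has not been established, and orientation and conditions may matter. To test the diagnosis, insert DNA upstream of the suspected site. The short band should grow by that amount, whereas moving the template end downstream should leave it unchanged. If you cannot redesign, gel-purify the upper band and budget for losing half the molecules, plus recovery losses.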